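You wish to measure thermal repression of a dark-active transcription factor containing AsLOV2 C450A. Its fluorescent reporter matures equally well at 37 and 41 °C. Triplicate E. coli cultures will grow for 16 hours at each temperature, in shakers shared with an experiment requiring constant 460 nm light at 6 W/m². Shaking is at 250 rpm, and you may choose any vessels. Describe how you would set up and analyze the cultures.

The obvious concern is that heat could impair the reporter's maturation, but that is stated to be equal at both temperatures. The less obvious one is that a crippled sensor will sit in its original stimulus all night. Crippling seldom means complete removal, and time can turn a weak response into a large outcome. Yeast strongly secreting a protein from a methanol-inducible promoter can give a fully dark blot without methanol, probably because slight expression accumulates until the stain saturates.

Here the presumed zero is the mutant's light response. If light inactivates the hybrid, the 37 °C cultures will lose the high output against which heat is judged. The ratio will slide toward one, and thermal switching will be underestimated or missed.

C450A hybrids do turn off under this exposure, even in aerated cultures, probably because flavin photoreduction gives a lit-like conformation. I would therefore rely on the mutation only during brief handling, and grow the cultures in opaque, vented tubes, verifying the liquid temperature. I would include the insert-free factor to detect nonspecific effects, a factor-free strain for background, and a set in clear tubes at 37 °C to measure the light effect separately. After dividing fluorescence by density, I would report thermal repression as the dark 37 °C value over the dark 41 °C value.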